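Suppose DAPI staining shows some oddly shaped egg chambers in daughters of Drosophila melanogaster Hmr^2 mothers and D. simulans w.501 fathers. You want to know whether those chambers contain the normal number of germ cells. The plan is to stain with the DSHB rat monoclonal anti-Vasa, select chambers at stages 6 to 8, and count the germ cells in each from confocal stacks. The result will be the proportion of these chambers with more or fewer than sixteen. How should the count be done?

Use the monoclonal as planned. It does have a blind spot in this cross, running from the germarium through stage 3, where germ cells go unstained. Anyone scoring empty germaria in these females needs an antibody validated against both parental species. Your count is confined to stages 6 to 8, however. The monoclonal's signal begins after stage 3, and it is an appropriate marker for these older hybrid chambers, so changing antibodies is unnecessary.

Work through the count in the ordinary way.

1. Dissect and fix the ovaries by your standard protocol. Tease the ovarioles apart so that reagents can reach the chambers.
2. Stain with the monoclonal, a suitable anti-rat secondary and DAPI. Add phalloidin if you want clearer cell outlines.
3. Mount with spacers, since flattening a chamber pushes its nuclei together and makes them hard to separate.
4. Select chambers at stages 6 to 8 by their size and morphology. Include every intact one in that range, so that unusual shapes are not favored.
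5. Set the exposure on those chambers, and collect stacks through their whole depth.
6. Count the large nurse cell nuclei surrounded by Vasa-positive cytoplasm, following each through adjacent slices so that it is counted once. Then locate the oocyte, whose chromatin is much more compact. A normal chamber has fifteen nurse cells and one oocyte.
7. Record the total, the stage and the female of origin. Exclude chambers that are torn or incompletely imaged.

Dark germaria and dark young chambers on the same slide are expected with this antibody. They do not indicate a failed stain, and they do not enter your measurement. Divide the number of chambers with a total other than sixteen by the number scored, and report that as the frequency of abnormal germ cell number at stages 6 to 8.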